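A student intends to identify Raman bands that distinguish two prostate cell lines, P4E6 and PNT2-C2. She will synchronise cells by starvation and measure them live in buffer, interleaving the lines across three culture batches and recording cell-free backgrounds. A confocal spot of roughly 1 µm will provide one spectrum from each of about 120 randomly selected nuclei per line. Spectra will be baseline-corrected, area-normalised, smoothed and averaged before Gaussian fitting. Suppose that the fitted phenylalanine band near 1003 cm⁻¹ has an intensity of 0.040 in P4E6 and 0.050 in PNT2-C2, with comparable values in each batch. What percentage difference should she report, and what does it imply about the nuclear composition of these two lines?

She should report that the band is 20% lower in P4E6 than in PNT2-C2, since (0.040 − 0.050)/0.050 = −0.20. This implies that phenylalanine-containing protein makes a smaller relative contribution to the nuclear spectrum in P4E6.

A 1 µm spot samples only part of a nucleus, so one might ask whether the averages are representative. Spot-to-spot and cell-to-cell variation both enter the scatter among spectra, and averaging 120 randomly chosen nuclei reduces that noise about elevenfold. If individual intensities varied by roughly 20%, as an illustration, each mean would have a standard error near 2%, far below the observed gap. The difference also recurs in three interleaved batches, so unlucky sampling is not a credible explanation.

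The 1003 cm⁻¹ band is the phenylalanine ring-breathing mode, a standard protein marker. Because the spectra are area-normalised, it measures a share of the total signal and does not give absolute concentration. She can conclude that P4E6 nuclei are relatively poorer in this protein signal under these conditions, quoting the variation between batches alongside the 20% figure.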